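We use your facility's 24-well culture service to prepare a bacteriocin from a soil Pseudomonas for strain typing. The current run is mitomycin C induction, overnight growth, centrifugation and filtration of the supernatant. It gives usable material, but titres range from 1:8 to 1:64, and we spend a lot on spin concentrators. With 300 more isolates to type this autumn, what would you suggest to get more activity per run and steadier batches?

I'd optimise induction first, because variable cell density at dosing is the likeliest source of that spread.

1. Dilute overnights 1:100 and induce at a consistent OD600, around 0.3.
2. On one plate, compare 0.5, 1 and 2 µg/ml fresh mitomycin C, harvesting at four hours, six hours and overnight. Earlier harvests can limit proteolysis.
3. Use about 1 ml per well with good shaking and a breathable seal.
4. Titre before and after filtration, switching to low-binding PES if activity drops.

Then pool enough for all 300 isolates, using shake flasks if available, and store aliquots after checking that activity survives freezing. If it's still weak, precipitation with 60 to 70% saturated ammonium sulphate, followed by dialysis, replaces concentrators cheaply. Include a reference aliquot in each assay, since twofold variation is normal.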